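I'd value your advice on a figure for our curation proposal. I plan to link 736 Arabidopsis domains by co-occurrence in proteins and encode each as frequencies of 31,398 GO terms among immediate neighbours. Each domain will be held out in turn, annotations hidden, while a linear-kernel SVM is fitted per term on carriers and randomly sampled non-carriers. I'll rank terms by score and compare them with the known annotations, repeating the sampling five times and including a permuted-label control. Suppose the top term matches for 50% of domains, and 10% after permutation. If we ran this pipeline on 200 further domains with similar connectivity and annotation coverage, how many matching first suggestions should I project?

Leave-one-out validation was developed for separate examples drawn from the same population as future cases. It relies on the held-out answer being unavailable during fitting, and on new cases having the same kind of information as the tested ones.

Domains in a network are not fully separate, because each one's annotations contribute to its neighbours' features. Hiding a target's annotations must therefore include those contributions, which is the natural reading of the plan. Using the neighbours' own annotations is legitimate, since they would also be available in practice. Performance could fall substantially for isolated domains or those with unannotated neighbours, but the further 200 are specified to have similar connectivity and coverage. The remaining dependence should mainly widen the uncertainty.

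A linear kernel might also miss interactions between terms. However, linear SVMs suit sparse data with many more features than examples, such as word frequencies in documents, and 31,398 term frequencies for 736 domains have just that structure. There is little data from which to learn more elaborate boundaries. Even if another kernel did better, the projection concerns this same pipeline, whose limitations are already included in the measured 50%.

The permuted result shows how often a match arises once the real association between features and labels is broken. It should not be subtracted when forecasting total matches, because a suggestion counts as matching whether or not chance could also have produced it.

The proposal should project about 100 matching first suggestions out of 200, compared with about 20 under permutation. A rough 95% range is 85 to 115, somewhat wider if the new domains cluster in a few families. These should be described as matches to existing GO annotations, with the projection conditional on similar connectivity and coverage.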